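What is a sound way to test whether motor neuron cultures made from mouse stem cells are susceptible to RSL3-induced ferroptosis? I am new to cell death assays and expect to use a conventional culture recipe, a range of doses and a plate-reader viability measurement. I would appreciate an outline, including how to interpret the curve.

An RSL3 survival curve reflects the medium as well as the cells. Conventional recipes contain β-mercaptoethanol (BME), and it protects mixed mouse motor neuron cultures even when B27 antioxidants are absent. A flat curve in that medium is thus no proof of intrinsic resistance.

Because laboratories disagree in their findings, measure the effect in your own hands. Keep BME through differentiation, then divide one batch between treatment with and without it, using antioxidant-free B27 for both. The crucial step is getting it all out: replace the entire well volume and keep it out of that arm's drug dilutions.

Expose for 24 hours, halving RSL3 stepwise from 2 µM until you pass 1 nM. Without BME, expect about half the viability near 10 nM. Each medium needs a vehicle control, a cell-free blank and RSL3 with 1 µM ferrostatin-1. Label each curve with its medium, and disclose any damage from withdrawal itself.

No death in either arm calls for checking residual antioxidants and testing the stock on sensitive cells. Equal killing lets you keep the conventional recipe. Greater killing without BME, prevented by ferrostatin-1, means you should run the assay BME-free.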